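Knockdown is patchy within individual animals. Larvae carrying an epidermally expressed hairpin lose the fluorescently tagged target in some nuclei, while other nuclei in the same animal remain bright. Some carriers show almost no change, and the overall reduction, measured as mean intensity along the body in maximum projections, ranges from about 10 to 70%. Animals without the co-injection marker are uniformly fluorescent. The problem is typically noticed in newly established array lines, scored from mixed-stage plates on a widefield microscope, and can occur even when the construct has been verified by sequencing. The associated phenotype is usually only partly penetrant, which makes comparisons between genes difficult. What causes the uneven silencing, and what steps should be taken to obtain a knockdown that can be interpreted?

The likeliest cause is mosaic inheritance of the extrachromosomal array, since a co-injection marker in another tissue doesn't guarantee that epidermal cells carry it. Incomplete promoter coverage comes next, followed by differences in age and protein persistence.

To distinguish them, image synchronized L4 larvae and identify the bright nuclei. Nuclei in hyp7 share cytoplasm and should silence largely together, whereas seam cells and the head and tail hypodermal cells can escape independently.

- If different cells escape in each animal, suspect array loss. Include a contrasting nuclear fluorophore under the hairpin's promoter, compare at least three lines, and integrate and outcross the best.
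- If the same cell type always escapes, use a broader promoter or add a second one for those cells. A hypodermal driver such as dpy-7syn1 can leave the seam bright despite systemic RNAi, because hairpin silencing need not reach neighboring cells. Spread varies between constructs and labs, so check your lines with a seam marker in another color.
- If young larvae or nuclei that recently joined hyp7 are brightest, the protein probably hasn't turned over. Score later or start expression earlier.

Change the measurement too, because whole-body projections mix silenced nuclei, bright nuclei and gut autofluorescence. Measure individual background-subtracted nuclei at fixed exposure, preferably by confocal, in about 20 animals per line. Report the fraction silenced by cell type for each animal alongside its phenotype, and include an unrelated hairpin control.

If knockdown remains too variable for comparing genes, use single-copy hairpins at one landing site, which are more uniform but may be weaker, or an epidermal auxin-inducible degron.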